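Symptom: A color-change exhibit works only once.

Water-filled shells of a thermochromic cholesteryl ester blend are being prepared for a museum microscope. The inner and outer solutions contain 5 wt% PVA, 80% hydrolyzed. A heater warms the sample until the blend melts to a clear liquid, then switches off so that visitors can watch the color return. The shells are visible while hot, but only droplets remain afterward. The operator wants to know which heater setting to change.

Suspect the PVA before the heater. Grades of 80–89% hydrolysis can let shells burst seconds after cooling from isotropic to cholesteric. Remake them with at least 98% hydrolyzed PVA, dissolved at 90–95 °C, using 5 wt% inside and outside. This remedy is unproven for cholesteryl esters and for repeated cycling, so film a small sample cooling and count survivors after each cycle. Even intact shells may return with patchy color. If the exhibit needs uniform reflection, anneal fresh shells while cholesteric and keep the heater several degrees below clearing.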